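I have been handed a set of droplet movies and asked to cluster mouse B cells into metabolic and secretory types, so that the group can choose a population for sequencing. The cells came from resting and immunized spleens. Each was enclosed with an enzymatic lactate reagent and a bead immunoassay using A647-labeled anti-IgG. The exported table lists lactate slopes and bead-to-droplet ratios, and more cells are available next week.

My clusters will only mean something if the IgG values do. B cells combined with lactate reagent can wipe out A647 across a droplet, so I could discover a "high-lactate nonsecretor" type that merely reflects lost dye. The exported ratios can conceal this, and cell-free standards would miss it.

I therefore need whole-droplet A647 traces from the movies. I also need next week's cells, especially the most activated, run with and without reagent. Nearby empty droplets will show photobleaching.

For each occupied droplet, I will calculate percentage loss as 100 × (initial intensity − later minimum) / initial intensity. My cutoff will be the median plus three standard deviations among occupied, reagent-free droplets. Anything above it, once I have excluded tracking and stitching faults, gets its IgG marked unmeasurable. I must not enter zeros.

Clustering only the remainder would underrepresent strong lactate producers. I will report the flagged share per group and compare the remaining secretor frequencies and rates with the reagent-free run. If fading is common, that run supplies population IgG, and I will warn that my clusters describe a selected subset.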